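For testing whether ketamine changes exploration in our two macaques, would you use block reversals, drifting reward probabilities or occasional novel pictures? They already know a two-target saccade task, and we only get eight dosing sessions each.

I'd use drifting reward probabilities. They need little retraining and keep sampling useful throughout the session, giving you many informative choices per dose. Start with independent random walks bounded at 0.1 and 0.9, with a step standard deviation of about 0.03 to 0.05 per trial, and train until performance is stable.

Pair each ketamine session with a saline session using the same schedule, counterbalancing order and swapping target sides between them. With only eight doses, I'd stick to one level, around 0.5 mg/kg intramuscularly, subject to your vet's advice, and leave at least three days between doses. Analyse a predefined window, roughly the first 30 to 45 minutes of work, because the effect fades quickly.

Ketamine causes nystagmus and impairs fixation, so use generous windows on both drug and saline days, and interleave about 10% single-target trials as a motor control. Fit learning rate, temperature and a decaying trace of past choices together, since poorer memory can resemble exploration, and report each monkey separately.

Novel pictures are better if your hypothesis concerns novelty seeking or directed exploration, which two drifting targets separate poorly from noise, but they require learning picture values. Block reversals suit questions about perseveration, and are my fallback if either monkey won't track the drift, although overtrained animals can anticipate switches. After a reversal, the poorer target is also the old favourite, so habit can score as exploration. Keep blocks short, or favour walks in which neither target leads for long.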